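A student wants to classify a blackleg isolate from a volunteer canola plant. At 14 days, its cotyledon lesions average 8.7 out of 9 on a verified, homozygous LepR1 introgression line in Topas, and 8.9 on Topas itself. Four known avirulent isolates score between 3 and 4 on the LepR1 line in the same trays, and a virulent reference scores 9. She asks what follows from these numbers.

The gene sits in Topas, where it restricts all four avirulent references. Lesion size depends on whether the plant recognizes the isolate and how strongly its background expresses the response. A high score therefore implies either failed recognition or weak expression. The latter can occur in Westar-derived lines, for some isolates only, and would require retesting in a stronger background. Here the background is already strong and validated, which leaves failed recognition. Since 8.7 approaches the parent's 8.9, she should record virulence on LepR1. No second background is needed.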